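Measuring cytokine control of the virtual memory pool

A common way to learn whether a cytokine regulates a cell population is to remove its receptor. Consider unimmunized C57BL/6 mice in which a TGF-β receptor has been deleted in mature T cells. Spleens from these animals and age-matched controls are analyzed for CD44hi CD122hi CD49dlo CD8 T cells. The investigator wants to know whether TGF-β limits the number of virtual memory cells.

This gate must be divided by Ly49 before counting, because it also contains numerous Ly49+ regulatory cells. TGF-β supports them while restraining virtual memory cells, so opposing changes can conceal an effect. The regulatory cells also differ in peaking at middle age and apparently not requiring T-bet, which rules out a fixed correction.

Stain with clone 14B11 in a separate channel and report Ly49− and Ly49+ cells per spleen for every animal. Since laboratories have reached differing results, test the distinction locally by confirming Helios enrichment in the Ly49+ fraction.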